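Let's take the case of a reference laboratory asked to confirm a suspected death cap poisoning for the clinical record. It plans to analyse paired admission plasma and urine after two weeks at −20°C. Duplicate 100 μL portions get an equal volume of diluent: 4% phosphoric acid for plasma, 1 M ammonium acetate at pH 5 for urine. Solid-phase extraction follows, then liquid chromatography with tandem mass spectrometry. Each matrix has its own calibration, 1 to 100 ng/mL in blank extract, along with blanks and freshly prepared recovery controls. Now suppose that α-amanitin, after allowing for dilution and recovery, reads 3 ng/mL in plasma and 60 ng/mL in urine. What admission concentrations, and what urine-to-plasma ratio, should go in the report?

The first place toxin could go missing is the freezer, since fresh recovery controls cannot reveal storage loss. However, α-amanitin is a robust, water-soluble bicyclic peptide that resists proteases and has little tendency to stick to tubes or urinary sediment. Any loss over two weeks at −20°C should fall within ordinary assay uncertainty.

Next, the plasma meets 2% phosphoric acid after mixing, while the urine stays at pH 5. Selective destruction or trapping in plasma would inflate the ratio, but brief acid exposure without heating should do little, and protein binding is minimal. Controls spiked before extraction experience the same acid, washes and elution, so your recovery correction covers those losses.

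At the detector, calibration in each matrix allows for typical ion suppression. This patient's samples could differ somewhat from the blanks, but both results are within range, and an illustrative 20% error in plasma would only move the ratio to about 17 or 25.

I would report admission α-amanitin as 3 ng/mL in plasma and 60 ng/mL in urine, a urine-to-plasma ratio of about 20, with no further correction. Include collection times, storage conditions and assay uncertainty. The results confirm amatoxin exposure consistent with death cap poisoning.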